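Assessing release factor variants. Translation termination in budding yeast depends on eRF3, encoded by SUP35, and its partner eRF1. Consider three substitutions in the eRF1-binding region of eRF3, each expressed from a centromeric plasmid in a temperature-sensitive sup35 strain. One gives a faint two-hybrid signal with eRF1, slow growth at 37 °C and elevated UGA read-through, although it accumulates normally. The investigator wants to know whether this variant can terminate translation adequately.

That question must be answered in cells cleared of their own eRF3. Heat-inactivated eRF3 may continue to occupy eRF1. Wild type competes well against it, but a weak binder does not, so both growth and read-through can overstate the defect, even for 37 °C. Normal accumulation does not exclude this, and a faint two-hybrid signal is compatible with good growth.

1. Introduce the same plasmids into a strain with doxycycline-repressible chromosomal SUP35. If available, include a partly defective variant that binds normally, which should score alike in both hosts.
2. Add doxycycline and confirm depletion on a blot that resolves chromosomal from plasmid-encoded eRF3.
3. Score growth at 30 °C and 37 °C, to separate heat sensitivity from competition.
4. Remeasure percent read-through as 100 × (firefly/Renilla for UGA)/(firefly/Renilla for a sense codon).
5. Compare hosts at 37 °C. Selective recovery of the weak binder indicates competition, whereas a lasting defect is the variant's own.

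With proteins that form dimers or larger assemblies, successful complementation needs the same test, because resident subunits can cover a defect. The evidence is limited and mixed, so establish the direction and size of any bias for each variant.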